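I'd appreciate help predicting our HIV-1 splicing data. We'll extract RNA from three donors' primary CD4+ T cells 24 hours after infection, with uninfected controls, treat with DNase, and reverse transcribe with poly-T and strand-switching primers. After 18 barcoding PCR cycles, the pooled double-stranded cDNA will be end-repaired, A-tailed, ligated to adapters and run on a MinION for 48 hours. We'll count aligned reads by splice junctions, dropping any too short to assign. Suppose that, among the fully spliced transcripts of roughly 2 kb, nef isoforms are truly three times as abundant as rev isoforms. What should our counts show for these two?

I first wonder whether it matters which end of the cDNA enters the pore. Adapters can ligate to both ends of the duplex, and the two orientations need not be read equally often. Incomplete reads from the poly(A) end may stop before the junction that separates nef from rev and be dropped. To move 3:1 to 2:1, though, nef molecules would have to be recovered a third less efficiently than rev molecules. These transcripts share their first and last exons and carry the same primer sequences, so ligation sees identical ends. Their distinguishing junctions also lie at almost the same distance from those ends. Any orientation preference should therefore cost both about the same fraction of reads.

The same reasoning covers length bias in reverse transcription and PCR. Corresponding nef and rev isoforms differ by only a few dozen bases in roughly 2 kb, so I see little for 18 cycles to discriminate between.

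That similarity does make me consider misassignment. Nef uses acceptor A5, while rev uses A4a, A4b or A4c, roughly 16 to 40 bases upstream. Nanopore errors can shift an aligned junction by a few bases, but seldom by that much. They might blur neighbouring rev acceptors, which would leave the rev total unchanged. With alignment to the infecting strain's sequence, I would expect little exchange between nef and rev.

So I expect your counts to show about three nef reads for every rev read in each donor, with nef making up roughly 75% of their combined total. Infection efficiency will affect how many viral reads you get, and hence the precision, while uninfected controls should show essentially none.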